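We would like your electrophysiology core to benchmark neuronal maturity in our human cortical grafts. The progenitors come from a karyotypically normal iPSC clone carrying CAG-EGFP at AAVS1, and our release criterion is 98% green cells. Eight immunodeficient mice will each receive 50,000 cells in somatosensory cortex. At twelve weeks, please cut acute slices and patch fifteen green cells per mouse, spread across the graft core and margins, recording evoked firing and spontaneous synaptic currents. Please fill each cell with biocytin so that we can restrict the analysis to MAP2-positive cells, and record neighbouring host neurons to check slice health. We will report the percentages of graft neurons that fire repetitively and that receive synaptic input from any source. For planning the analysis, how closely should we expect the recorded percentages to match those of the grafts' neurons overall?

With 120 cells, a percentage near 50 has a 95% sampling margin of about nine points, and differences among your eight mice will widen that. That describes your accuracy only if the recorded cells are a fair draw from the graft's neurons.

To enter that draw, a neuron must still be visibly green at twelve weeks, whereas your 98% was measured before grafting. There is experimental evidence, so far limited, that reporters can fade during neuronal differentiation, even at AAVS1, which the site's reputation would not lead you to expect. If fading accompanies maturation, we would pass over the very neurons most likely to fire repetitively and receive synapses. Sampling core and margins would not recover them, and neither would staining the filled cells for MAP2.

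The recorded percentages could therefore be too low for the graft as a whole. That direction is plausible but unproven, and I cannot give you a size. To find out how much room there is for error, identify neurons in each graft by human nuclear antigen and MAP2 without looking at EGFP, then count the share bright enough to patch. Use native fluorescence calibrated against live slices, since an antibody would reveal cells we could never have targeted.

Plan to report percentages of green neurons, with intervals that allow for differences among mice. Extend them to all graft neurons only if very few prove to be dark.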